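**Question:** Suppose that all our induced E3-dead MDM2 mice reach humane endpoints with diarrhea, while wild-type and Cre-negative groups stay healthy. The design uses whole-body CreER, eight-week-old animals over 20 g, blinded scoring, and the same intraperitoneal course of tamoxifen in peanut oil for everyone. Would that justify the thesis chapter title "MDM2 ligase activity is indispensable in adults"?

**Best answer:** Look at which condition is missing: you never observe the stress-sensitive animal without the stress of that particular delivery. In any such design, "the mutation kills" and "the mutation makes the procedure dangerous" predict identical results, however well matched the controls.

Your mutation leaves p53 abundant and ready to fire, and the bolus in the abdomen probably sets it off in the gut. The title would claim too much.

This genotype can in fact survive for months when the same doses go under the skin, with comparable recombination, although few animals have been followed that long. Severe gut injury can depend on the intraperitoneal route. Amend your protocol to induce subcutaneously, using 3 mg on day 1 and 2 mg on days 2–4. Check switching by PCR and p53 staining, and reserve "indispensable" for illness that persists across routes at matched dose and recombination.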